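Enzymologists tend to assume that extra iron can only help an iron-dependent enzyme. If its product contains an oxygen–oxygen bond, however, the supplement can leave an isomer in its place, probably by cleaving that bond. The expected mass is still found, and the wrong product is assigned.

Protein labelling has a comparable trap. A dye meant for cysteine will slowly attach to amines when a disulfide blocks its intended site. The resulting probe fluoresces and responds in binding tests, although it is the wrong molecule. In each case the procedure creates something that the readout accepts as genuine.

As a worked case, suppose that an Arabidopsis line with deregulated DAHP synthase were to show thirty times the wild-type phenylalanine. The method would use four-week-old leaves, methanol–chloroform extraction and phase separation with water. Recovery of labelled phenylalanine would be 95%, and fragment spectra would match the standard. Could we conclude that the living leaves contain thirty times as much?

These checks establish what reaches the detector, but not when it was made. Wherever a labile molecule passes through reactive conditions, its products gain at its expense.

The oxygen-bridged product here is arogenate, abundant in this kind of line and scarce in wild type. Mild acidity stands in for iron, while good recovery and matching spectra offer the same empty comfort as fluorescence. Thirtyfold would probably be an overstatement.

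Separation with water converts roughly half the arogenate to phenylalanine, inflating it as much as sixfold, although that figure is too thinly supported to use as a correction. Re-extract both genotypes, separating with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and dissolve the freeze-dried upper phase in 80% methanol with 1 mM NaOH. Resolve the compounds by zwitterionic HILIC, since arogenate also becomes phenylalanine in the spectrometer. Recalculate the ratio using only the peak at phenylalanine's retention time.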